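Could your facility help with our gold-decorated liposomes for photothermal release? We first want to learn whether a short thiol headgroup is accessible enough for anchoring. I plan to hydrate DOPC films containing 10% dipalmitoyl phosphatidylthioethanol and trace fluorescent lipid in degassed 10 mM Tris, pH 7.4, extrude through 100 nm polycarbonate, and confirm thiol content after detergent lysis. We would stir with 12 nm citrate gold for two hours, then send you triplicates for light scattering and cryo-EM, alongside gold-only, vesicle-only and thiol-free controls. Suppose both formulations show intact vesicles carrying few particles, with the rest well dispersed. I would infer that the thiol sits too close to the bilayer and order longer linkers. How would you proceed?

Let's follow a gold particle towards the membrane, since it has to arrive before thiol accessibility matters. Oxidised thiols could prevent anchoring, but degassing and the thiol assay largely cover that. Lysis also counts inward-facing thiols, though roughly half should face outwards, which is plenty. Tris can destabilise citrate gold, but well-dispersed particles would argue against losses through aggregation.

Charge is harder to dismiss. Phosphatidylthioethanol has a negative phosphate without choline's balancing positive charge, so adding 10% makes our vesicles distinctly anionic. Citrate gold is also negative, and in 10 mM Tris the screening length is roughly 3 nm. Particles could be turned away well before reaching even a fully exposed thiol.

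If our thiol-free control is plain DOPC, it removes both the anchor and that repulsion. Similar particle counts could therefore arise for different reasons: the control has no sulfur to hold gold, while the test vesicles keep it at a distance. A longer linker might help by reaching past the barrier, but we would not have shown that the short headgroup is buried, and we might be buying a lipid we don't need.

I would hold the order, because I am fairly confident that repulsion could produce this result, though less sure that it will dominate. We should make one addition: prepare thiol vesicles with roughly 10% cationic DOTAP, adjusted until their zeta potential matches plain DOPC, and repeat the comparison in the same buffer. We should avoid a net positive surface, which would capture gold without any thiol. If the neutralised vesicles carry clearly more gold than the control, the short thiol is probably accessible. If they remain sparsely decorated, longer linkers become a reasonable next step.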